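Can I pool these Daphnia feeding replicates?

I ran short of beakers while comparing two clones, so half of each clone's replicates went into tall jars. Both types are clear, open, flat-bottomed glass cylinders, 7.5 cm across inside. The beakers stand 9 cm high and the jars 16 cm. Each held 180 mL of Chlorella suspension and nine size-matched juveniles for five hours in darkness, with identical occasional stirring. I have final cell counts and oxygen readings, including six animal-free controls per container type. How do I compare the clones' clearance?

A hasty verdict would write off the jars as too tall and cost you half your replicates for nothing. You can pool them and use the ordinary calculation.

Container shape matters when it changes the ratio of water depth to internal diameter. In a deeper, narrower body of water, Daphnia rest more, swim more slowly and clear less, even at the same volume and with unchanged oxygen and control counts. Had your jars been narrower, you would have needed to match that ratio or measure the difference side by side.

But both of your containers are 7.5 cm across and hold 180 mL. The water is about 4.1 cm deep in each, giving a ratio of 0.54. The jars' extra height is just glass above the waterline, and the animals have the same space to swim in.

Go ahead like this.

1. Make the usual checks that oxygen stayed adequate, the controls agree and the animals survived.
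2. Average the final control densities to get Cc. Use this instead of the starting density, so that algal changes unrelated to grazing are accounted for.
3. For every grazed container, take its final density Cg and calculate V × ln(Cc/Cg)/(Nt), where V is volume, N is animal number and t is duration. With 180 mL, nine animals and five hours, this becomes 4 × ln(Cc/Cg) millilitres per animal per hour.
4. Group the values by clone, treating each container as one replicate. Repeated counts from one container should be averaged beforehand.
5. Plot the values and compare the clone means, for example with Welch's t-test. Report the difference and its confidence interval.

You need no shape correction or extra experiment. Just include the volume, water depth and internal diameter in your methods so that others can match them.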